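How do you know that something you disabled has stopped working? Replace the ATP-binding lysine of a kinase, and you usually get a dead enzyme. But an atypical kinase can remain about half active, possibly because its core is already held in a working shape.

Or take HLA-A2, which shows peptides to T cells. A mutation that defeats many T cell receptors still triggers others, probably because they grip differently and respond to weak signals. In each case, trusting the modification makes its target look less important than it is.

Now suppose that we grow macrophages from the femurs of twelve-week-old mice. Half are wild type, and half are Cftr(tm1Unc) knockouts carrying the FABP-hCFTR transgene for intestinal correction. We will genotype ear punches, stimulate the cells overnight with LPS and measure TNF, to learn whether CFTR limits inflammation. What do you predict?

Again we have an assumed zero, and whatever persists will pull the groups together. Our modification is the knockout, but this time the survivor is a separate gene. That supposedly intestinal human transgene is expressed in macrophages, at roughly normal RNA levels. So predict near-normal TNF, or even less. The human protein may be doing the job, although that is unproven, and you cannot conclude that CFTR doesn't matter.

To ask the question properly, take transgene-free knockouts and wild-type littermates. Ear punches won't tell you what macrophages express, so test the cultured cells themselves, with RT-PCR for the disrupted mouse region, RT-PCR for human CFTR, and an antibody that sees both proteins.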